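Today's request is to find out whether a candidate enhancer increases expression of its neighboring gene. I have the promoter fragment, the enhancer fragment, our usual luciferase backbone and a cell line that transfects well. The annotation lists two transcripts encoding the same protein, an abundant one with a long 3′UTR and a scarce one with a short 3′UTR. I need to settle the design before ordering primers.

That scarce short transcript hints at a weak proximal polyadenylation site. An enhancer could improve cleavage there and produce more mRNA with no extra transcription, and the backbone's already efficient SV40 site would leave me blind to it. So I need four native-promoter plasmids: SV40 site or proximal site, each with and without enhancer. Dividing the enhancer's proximal fold change by its SV40 fold change estimates the processing effect, and I'll report both fold changes too. Nobody knows how common this is, so I'll perturb the genomic enhancer and measure isoforms alongside total mRNA.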